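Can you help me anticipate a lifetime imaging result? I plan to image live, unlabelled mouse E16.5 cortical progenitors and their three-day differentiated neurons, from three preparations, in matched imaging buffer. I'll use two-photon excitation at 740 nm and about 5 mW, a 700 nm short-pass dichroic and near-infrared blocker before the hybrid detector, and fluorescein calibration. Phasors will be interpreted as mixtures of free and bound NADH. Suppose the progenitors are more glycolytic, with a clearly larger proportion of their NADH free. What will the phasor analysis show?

The progenitors should lie closer to the free NADH position, towards the lower right of the phasor plot, with higher g and a shorter phase lifetime. The neurons should shift towards bound NADH, at lower g. Both clouds should fall inside the universal semicircle, probably with some overlap between individual cells.

Free NADH has a lifetime of about 0.4 ns, while bound NADH is typically around 2 to 3.5 ns, depending on the enzyme. Assuming an 80 MHz laser, free NADH sits near g = 0.96, s = 0.19, and a 3.4 ns bound reference near g = 0.25, s = 0.44. Mixtures fall along the line between them, so a clearly larger free proportion moves the progenitors towards the free end. Fluorescein calibration corrects for the instrument response, and matched buffer removes differences in background from the medium.

You don't list an NADH emission bandpass, so the detector will also collect some flavin fluorescence. To erase or reverse the result, that signal would have to be a large share of the total and differ between the cell types in the opposing direction. At 740 nm, NAD(P)H usually dominates the autofluorescence of cells like these, much protein-bound flavin is quenched, and young cultures have little lipofuscin. Flavins may displace the clouds somewhat, but are unlikely to hide a clear difference in free NADH. About 5 mW is also a modest power for live two-photon imaging.

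Position along the line reflects each form's share of the photons, and bound NADH is brighter, so treat the result as a relative index of free NADH. Average the phasor for each cell and compare the cell types within each preparation, where you should see the same progenitor-to-neuron shift towards bound NADH in all three.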